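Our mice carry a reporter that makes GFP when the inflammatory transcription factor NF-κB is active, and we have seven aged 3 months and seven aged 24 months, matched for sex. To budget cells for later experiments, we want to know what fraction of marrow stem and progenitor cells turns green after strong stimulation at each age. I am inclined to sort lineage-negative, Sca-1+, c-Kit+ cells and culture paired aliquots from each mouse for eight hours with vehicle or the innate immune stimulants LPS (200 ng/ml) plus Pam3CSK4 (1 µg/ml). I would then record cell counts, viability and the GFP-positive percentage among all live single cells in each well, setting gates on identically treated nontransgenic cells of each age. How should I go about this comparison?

Will each mouse supply enough cells for paired wells? The leg and hip bones give something like fifty to a hundred million marrow cells, and roughly 0.1 to 0.2% are lineage-negative, Sca-1+ and c-Kit+. Even after losing most during preparation, I would expect tens of thousands. Recording just 2,000 live cells per well gives a counting error of about one percentage point at worst. If mice differ with a standard deviation of ten points, seven animals fix each age's mean to within about nine points, which is adequate for budgeting.

Could stimulation change which cells get counted? Inflammatory signals raise Sca-1, so defining the population after treatment could pull in other progenitors. Here the sort comes first and the readout includes every live single cell, so shifting markers cannot alter the denominator. The old population will contain proportionally more stem cells, but that is part of what later experiments will receive.

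Are the dose and time sufficient? These cells carry TLR4 and TLR2, and both concentrations are strong stimuli. NF-κB enters the nucleus within about an hour, and GFP matures in tens of minutes, leaving several hours for signal to accumulate. Age or activation may raise autofluorescence, but identically treated nontransgenic cells of each age put that background into the gate, while vehicle wells show baseline reporter activity.

Might division or death distort the percentage? Freshly sorted cells mostly need well over eight hours to divide. If half responded and a tenth of those died, the reading would fall from 50% to about 47%, which would hardly change a budget. Larger losses would show in the counts and viability already being recorded.

I would run the comparison as you describe, and I am fairly sure it will give the planning numbers you need. The stimulated GFP-positive percentage for each mouse, alongside its vehicle value and live recovery, will tell you how many cells to sort at each age.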